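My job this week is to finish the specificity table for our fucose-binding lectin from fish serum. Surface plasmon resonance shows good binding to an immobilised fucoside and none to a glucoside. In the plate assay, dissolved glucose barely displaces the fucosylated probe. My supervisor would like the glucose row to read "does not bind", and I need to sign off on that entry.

I notice that both negatives could have one explanation. A separate pocket enclosing glucose's anomeric hydroxyl would reject the tethered sugar and leave the probe in place. Glucose might still rival fucose in affinity.

I need to observe free glucose binding directly. I will run calorimetric titrations of both sugars, subtract their dilution heats and fit each Kd. If glucose looks flat, I will change the temperature and repeat, since binding can produce little heat. Meanwhile, the row will read: "The immobilised glucoside was not bound, glucose competed poorly, and its solution affinity is undetermined."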